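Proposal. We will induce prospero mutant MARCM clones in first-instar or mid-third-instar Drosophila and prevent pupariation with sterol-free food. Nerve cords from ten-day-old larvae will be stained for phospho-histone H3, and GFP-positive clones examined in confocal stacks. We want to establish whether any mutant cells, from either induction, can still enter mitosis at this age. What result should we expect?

Review. Cells are being identified by an expressed label after long deprivation, when the least active may no longer display it. That distorts any result that needs a complete census. It will happen in these animals: within about a week, many late-induced prospero neuroblasts look quiescent and lose GFP while keeping the neuroblast protein Miranda, so their clones seem to shrink.

Your question, though, requires only that some dividing mutant cells be found. A green cell in mitosis establishes the point however many of its neighbours have faded, and fading cannot create such a cell.

Expect the answer to be yes, most readily in the early-induced clones, which usually keep growing. Go ahead with GFP and phospho-histone H3, and present the double-positive cells as evidence that division continues.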